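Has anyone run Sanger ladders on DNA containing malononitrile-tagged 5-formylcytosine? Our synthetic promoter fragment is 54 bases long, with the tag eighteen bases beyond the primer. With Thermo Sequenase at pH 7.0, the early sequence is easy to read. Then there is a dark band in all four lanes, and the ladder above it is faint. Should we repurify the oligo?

Try rebalancing your nucleotides first. That pattern is expected when the enzyme adds A opposite the tag and then struggles to continue. The tag may score as T in conversion sequencing, but at neutral pH it also accepts G, which gives cleaner read-through. Purification cannot alter that competition.

Supply dATP, dGTP, dCTP and dTTP at 37.5, 150, 75 and 75 µM, respectively. Use the matching ddNTPs in separate tubes at 1.125, 4.5, 2.25 and 3 µM. The band may not vanish entirely, so judge the improvement by running old and new mixes without terminators.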